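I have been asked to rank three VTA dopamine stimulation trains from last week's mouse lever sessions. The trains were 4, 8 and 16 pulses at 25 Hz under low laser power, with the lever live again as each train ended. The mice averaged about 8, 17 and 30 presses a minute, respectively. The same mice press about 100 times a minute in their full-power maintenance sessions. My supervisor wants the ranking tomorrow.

Press rates reflect both how reinforcing a train is and how fast a mouse can move. When continuous access pushes every train to top speed, differences vanish, and I would add about 1 s of lockout after each train, piloting it because labs' results vary. Here, though, the highest rate is only about a third of what these animals can manage, and the rates are well spread. No speed ceiling is hiding the order. I will compare the existing counts within mice and, if the animals agree, rank 16 above 8 above 4.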